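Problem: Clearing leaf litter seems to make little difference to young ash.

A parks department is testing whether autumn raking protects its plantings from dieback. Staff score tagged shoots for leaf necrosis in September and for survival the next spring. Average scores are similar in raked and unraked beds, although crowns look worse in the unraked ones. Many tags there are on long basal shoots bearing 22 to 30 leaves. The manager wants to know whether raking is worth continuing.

Likely cause: The treatments are being judged on different kinds of shoot. Strong collar sprouts can remain largely undamaged on very sick ash, even though they stand close to infected litter. Having more of them in the unraked sample could conceal a benefit of raking.

Remedy: Record where each tagged shoot arises, and set those with over 20 leaves in a separate group. Within each bed and year, graph necrosis and survival against leaf number and origin. Do this before trusting the threshold, because it rests on sparse field observations and the pattern may not hold for weak sprouts.

Compare treatments on ordinary branch shoots, using binomial models with tree and bed-by-year random effects. Summarise the vigorous group separately, then add it back to see how far the treatment estimate moves. Report crown dieback too. If the unraked beds have too few ordinary shoots, tag two reachable branch terminals per tree in both treatments and score another season before deciding whether to stop raking.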